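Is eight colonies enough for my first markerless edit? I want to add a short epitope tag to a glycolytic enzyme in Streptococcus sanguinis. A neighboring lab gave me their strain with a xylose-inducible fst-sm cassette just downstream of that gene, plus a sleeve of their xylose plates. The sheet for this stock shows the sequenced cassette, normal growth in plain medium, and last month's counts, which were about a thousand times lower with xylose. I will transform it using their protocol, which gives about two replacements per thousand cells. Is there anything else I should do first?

Yes, eight is enough, and you can go straight to the transformation.

People get into trouble when they take cassette DNA that worked in one organism and put it into a different species, strain, or site. A change of one amino acid in the XylR repressor can then make the difference between strong selection and almost none, even though both versions worked in the original host. In that situation you would confirm the allele and try variants in parallel.

What you received, though, is the tested strain itself, with a sequenced cassette already at the site you are editing. You even have the same plates. The numbers on the sheet describe your experiment, so use them.

The expected share of correct colonies is p = f/(f + 1/R). Your replacement frequency f is 0.002, and your fold reduction R is 1,000, giving p of about two thirds. The number to pick for a 95% chance of success is ln(0.05)/ln(1 − p), or three colonies. Eight leaves room for a beginner's less efficient transformation.

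At the bench, grow the stock without xylose and make it competent as their protocol describes. Add your tagged fragment to one tube and no DNA to a second. Let both recover, then spread matching dilutions on the xylose plates. Expect some colonies from the second tube, because a few cells always escape, and roughly three times as many from the first.

Next, restreak your eight picks and patch them onto the cassette's antibiotic. Keep those that have become sensitive, amplify across the edited region, and sequence it to confirm that the tag is in frame. Freeze a verified clone. If it later shows an unexpected phenotype, complement it with the untagged gene before blaming the tag, since an unrelated mutation could be responsible.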